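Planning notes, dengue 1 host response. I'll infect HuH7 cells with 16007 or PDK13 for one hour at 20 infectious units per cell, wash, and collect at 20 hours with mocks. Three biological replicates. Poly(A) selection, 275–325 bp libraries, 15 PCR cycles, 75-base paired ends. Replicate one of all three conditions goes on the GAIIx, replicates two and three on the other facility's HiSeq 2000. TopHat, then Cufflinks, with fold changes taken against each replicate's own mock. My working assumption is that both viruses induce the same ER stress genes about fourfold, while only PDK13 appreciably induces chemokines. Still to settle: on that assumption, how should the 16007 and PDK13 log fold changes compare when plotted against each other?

The plotted quantity begins as host mRNA in infected cells. At 20 infectious units per cell, most cells should be infected by either strain, so there should be little dilution by bystanders. At poly(A) selection, ER stress and chemokine messages are retained, while dengue RNA, which lacks a poly(A) tail, is largely left behind and should not swamp the libraries. Fragmentation, size selection and 15 PCR cycles favor some sequences over others, but a given transcript meets much the same bias in infected and mock samples, so it largely cancels in the ratio.

The fragments then reach two different sequencers, which could differ in depth, error rate and GC bias. To create a false strain difference, however, the machine would have to treat one condition differently from another. Each replicate has both viruses and its own mock on the same instrument, so platform effects also largely divide out. The GAIIx replicate may be noisier if it is shallower, but a residual bias approaching fourfold is implausible.

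After alignment and quantification, the last hazard is the denominator. Chemokines may have very few reads in mocks, making their fold changes unstable. Because both strains share that mock, a chance low count pushes a gene upward on both axes. This can exaggerate the overall correlation, but it leaves the difference between strains intact. A minimum count filter or modest pseudocount is sufficient for the plot.

With 16007 on the horizontal axis and PDK13 on the vertical, both as log2 fold changes, the ER stress genes should therefore cluster on the diagonal near (2, 2), and unresponsive genes near the origin. Chemokines should lie well above the diagonal, near zero for 16007 and clearly positive for PDK13, with more scatter in their exact heights. The same pattern should appear on both instruments.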